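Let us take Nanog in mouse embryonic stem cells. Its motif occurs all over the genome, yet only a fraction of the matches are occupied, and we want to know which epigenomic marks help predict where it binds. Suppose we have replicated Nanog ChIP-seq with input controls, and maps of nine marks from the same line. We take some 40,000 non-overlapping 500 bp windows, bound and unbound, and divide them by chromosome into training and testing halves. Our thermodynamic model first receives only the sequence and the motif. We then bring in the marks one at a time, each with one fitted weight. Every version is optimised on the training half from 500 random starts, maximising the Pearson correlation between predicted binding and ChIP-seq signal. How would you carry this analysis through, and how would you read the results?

Let's put the sizes on the board. We have about 20,000 training windows, 20,000 test windows and one extra weight per mark. Could that weight improve the fit by itself? In training, a useless predictor explains roughly one part in 20,000 of the remaining variance. On separate chromosomes, with the weight frozen, it has no expected benefit, so our split already deals with this.

Next we set noise beside signal. A test correlation has a standard error of roughly 0.007 or less for independent windows, perhaps 0.01 allowing for neighbours resembling each other. Differences between models scored on the same windows are usually tighter. Choosing the best of nine might flatter a gain of a few thousandths, but could not plausibly produce 0.05.

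Could the search run out of starts? With so few parameters, 500 is generous: an optimum reached from just 1% of starts would be found over 99% of the time.

We therefore go ahead as planned. For each version we select the best fit on training data, freeze it and score the test half once. We rank marks by their gain over sequence alone, with intervals from a paired bootstrap of large genomic blocks. A clear gain means the mark predicts Nanog binding beyond the motif, and its weight tells us whether it accompanies higher or lower occupancy. No gain means it adds little in this model. Several winners may reflect the same active enhancers, so we read them as useful predictors whose gains need be neither additive nor causal.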